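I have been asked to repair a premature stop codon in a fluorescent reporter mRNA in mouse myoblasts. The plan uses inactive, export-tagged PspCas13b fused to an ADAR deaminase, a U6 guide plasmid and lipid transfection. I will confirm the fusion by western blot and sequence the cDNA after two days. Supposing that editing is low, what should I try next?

My editor has two pieces that must meet outside the nucleus, and I have arranged transport for only one. A blot tells me nothing about that meeting. Whenever delivery is a separate step from manufacture, a sound component can pile up short of its workplace. Leaf cells kept dark can do this with a chloroplast membrane protein, leaving it in the organelle's fluid, probably because insertion needs a light-driven proton gradient.

My unescorted piece is the guide. In human cells, U6 guides remain largely nuclear even when Cas13 is exported. If myoblasts are the same, I could discard a good spacer or blame the deaminase unfairly.

So I will first move the same guide into a U1 cassette, whose transcripts are capped and exported. I need the roughly 400 bp human U1 promoter, adenosine at +1, my spacer and repeat, about ten native downstream nucleotides and the 3′ box. Stem-loop 4 goes, as does the Sm site, which would bring the RNA back in. Since mouse cells are an extrapolation, I will run both promoters against their own non-targeting controls. If retention is the limit, U1 should raise editing.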